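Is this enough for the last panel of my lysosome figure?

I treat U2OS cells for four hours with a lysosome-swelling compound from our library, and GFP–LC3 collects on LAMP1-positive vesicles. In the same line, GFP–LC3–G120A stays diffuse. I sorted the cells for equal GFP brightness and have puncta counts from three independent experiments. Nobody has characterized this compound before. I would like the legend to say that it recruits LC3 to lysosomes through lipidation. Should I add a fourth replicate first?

Spend the effort on testing both reporters in cells that cannot lipidate any LC3. Your G120A cells still make their own lipidated LC3, which is invisible to you and may be recruited ahead of the mutant. G120A can stay diffuse in wild-type cells yet form puncta under the same stimulus in ATG5 knockouts. Neither sorting nor replication addresses that.

1. Get ATG5-knockout U2OS cells and their parental line. Confirm by immunoblot that the knockout has no LC3-II, even after chloroquine.
2. Express each reporter separately in each line.
3. Give all four combinations vehicle, your compound, or two hours of starvation, for twelve groups. Starvation should induce puncta only with normal GFP–LC3 in parental cells.
4. Within each combination, calculate induction as treated minus vehicle puncta per cell. Knockouts need their own baseline because they accumulate p62, which can gather unlipidated LC3 into aggregates.
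5. Check that the induced puncta lie on LAMP1-positive membranes.
6. Extract soluble protein with saponin and blot the retained material for endogenous LC3, with a membrane protein as the loading control. Compound-dependent retention of LC3-I, with no LC3-II in knockouts, supports association without lipidation. Retention in parental cells too argues against a knockout artifact.

If both reporters respond in knockouts, lipidation is dispensable, although lipidated LC3 may be preferred when available. If only normal GFP–LC3 in parental cells responds, your legend is supported, provided the swollen lysosomes still form in knockouts. If only normal GFP–LC3 responds in knockouts, look for residual or ATG5-independent lipidation.

Your interpretation may well hold. Evidence for this masking is thin, competition is an untested explanation, and nobody knows how often it happens with chemicals. Until you have the knockout data, write that G120A was not recruited in cells containing endogenous lipidated LC3, and leave the requirement open.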